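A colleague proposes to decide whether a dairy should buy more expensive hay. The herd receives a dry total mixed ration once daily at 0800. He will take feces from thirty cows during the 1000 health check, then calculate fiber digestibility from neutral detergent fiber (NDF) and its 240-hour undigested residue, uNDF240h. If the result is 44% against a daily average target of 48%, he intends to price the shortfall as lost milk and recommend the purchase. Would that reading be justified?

The purchase would rest on a shortfall that may not exist. Under this feeding routine, fecal uNDF240h can cycle daily, and grabs taken 0–4 hours after feeding can underestimate fiber and protein digestibility. His thirty cows share the same hour, so their number offers no protection, and return visits at 1000 would not help. The milk calculation would turn any sampling bias into an apparent financial loss.

He should collect every 2 hours for 72 hours, pool each cow's samples by 24-hour day, and analyze them alongside the ration. With all values on a dry matter basis, NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)]. He should also confirm that the target is a comparable marker estimate, because composites are not established to match total collection.

If he can come only once daily, about 1600 is the provisional choice, but single-time samples cannot settle a four-point gap. He should hold the hay order and price only a shortfall that persists in the composites.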